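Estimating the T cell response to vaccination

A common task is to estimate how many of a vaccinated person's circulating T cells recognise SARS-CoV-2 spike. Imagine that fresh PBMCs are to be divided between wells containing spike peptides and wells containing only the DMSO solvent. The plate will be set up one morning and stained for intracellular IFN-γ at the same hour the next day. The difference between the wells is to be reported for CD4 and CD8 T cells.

The length of the incubation determines which cells are counted. Eight hours after peptide addition, conventional T cells are the sole source of IFN-γ. At 24 hours they are outnumbered by bystander producers, which include mucosal-associated invariant T (MAIT), γδ T and NK cells. Bystander activation relies on both peptide recognition and signalling through the IFN-γ receptor. A solvent control consequently fails to cancel it, and requiring CD69 is no remedy, as responding MAIT cells display that marker.

The assay should therefore be completed in one day. Place 10^6 cells in each well of a 96-well U-bottom plate with 1 μg/ml each of the S1 and S2 pools, or matched DMSO below 1% v/v. Incubate for eight hours, including 5 μg/ml brefeldin A and 2 μM monensin during the last four. Gate and subtract in the ordinary way.

Where a 24-hour culture is required, a workable alternative is to clear the CD3+ population of TCRγδ+ cells and Vα7.2+ CD161-high MAIT cells first. Define CD4 and CD8 subsets from the remainder, and subtract control percentages obtained with identical gates.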